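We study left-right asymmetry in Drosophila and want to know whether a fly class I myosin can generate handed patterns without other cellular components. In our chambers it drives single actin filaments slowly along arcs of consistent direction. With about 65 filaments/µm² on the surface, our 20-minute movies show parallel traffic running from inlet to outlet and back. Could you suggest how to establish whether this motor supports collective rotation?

Movies like these arise when perfusion lines filaments up and they continue gliding along that axis. A ring requires filaments to bend away from the traffic, and close packing apparently hinders their escape. Your result therefore cannot yet rule out rotation.

The most useful change is to cut coverage to roughly 15 filaments/µm², around the onset of collective movement. Verify it by dividing your fluorescent filament count by the field area and by the fraction labelled. Attach the actin in ATP-free buffer and rinse before starting the motors. Because your myosin is slow, allow 60–90 minutes, with widely spaced exposures. Extending the movies at your present coverage might still reveal only streams.

Beforehand, increase the myosin coating until single-track curvature stops rising, since weakly turning motors may never make rings. Then look for stationary rings that turn the same way as those tracks.

The suggested density comes largely from a fast plant myosin and needs recalibrating for yours. Go lower if parallel traffic persists, and higher if filaments merely circle alone.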